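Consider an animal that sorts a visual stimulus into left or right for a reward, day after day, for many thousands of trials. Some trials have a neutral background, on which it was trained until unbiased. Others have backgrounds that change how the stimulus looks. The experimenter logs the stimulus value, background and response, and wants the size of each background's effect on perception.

Let stimulus x in background c produce the sensation x − P_c, plus normal noise of spread S_c. The animal answers "right" whenever this exceeds its decision bias D. Allowing lapses at rate λ, and writing Φ for the cumulative normal, we obtain

Pr(right) = λ + (1 − 2λ)Φ((x − P_c − D)/S_c).

One curve reveals only P_c + D. Interleaved neutral trials, where P_c = 0, separate the terms, provided D is shared.

Now let the animal learn an extra criterion k_c for each background. If payment follows physical truth, earnings peak when P_c + D + k_c = 0, so the measured illusion fades. Special treatment of ambiguous trials leaves the remaining errors one-sided. If payment switches at P_c, however, earnings peak when D + k_c = 0, and compensation gains nothing.

Therefore, refit jointly after each response, starting from informative priors drawn from past sessions or subjects. Reward "right" above the posterior mean of P_c and "left" below it, and center stimuli there.

This has had little testing in animals. Check that simulated learners yield their known biases even with priors two standard deviations wrong.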